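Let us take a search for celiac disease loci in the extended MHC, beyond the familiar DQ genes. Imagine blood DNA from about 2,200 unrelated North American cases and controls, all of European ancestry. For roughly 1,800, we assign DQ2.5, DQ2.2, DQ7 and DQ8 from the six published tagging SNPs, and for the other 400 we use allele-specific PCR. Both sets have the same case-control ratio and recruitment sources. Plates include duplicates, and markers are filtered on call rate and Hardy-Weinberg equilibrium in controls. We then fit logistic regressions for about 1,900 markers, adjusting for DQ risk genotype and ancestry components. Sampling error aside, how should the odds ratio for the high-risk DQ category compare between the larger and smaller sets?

We are measuring the same DQ haplotypes in two ways. Allele-specific PCR detects the alleles directly, whereas the tagging SNPs identify them through linkage disequilibrium. We might therefore wonder whether imperfect tagging would misclassify people in the larger set and pull its odds ratio towards one.

For that to produce a substantial gap, the tags would have to put an appreciable share of people in the wrong risk category. That can happen when tags are carried into populations with different haplotype backgrounds. Here, however, everyone is of European ancestry, the background for which these tags were chosen, and the DQ risk haplotypes are strongly conserved. We would expect disagreement with PCR in roughly a few percent of people at most, and only some of those disagreements would move anyone into or out of the high-risk category. Any resulting attenuation would be slight beside the very large effect of DQ on celiac disease.

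The sets also share their recruitment sources and case-control ratio, so we have no reason to expect different underlying effects, and we apply the same categories and ancestry adjustment to both. Having only 400 people widens the confidence interval, especially as high-risk controls are scarce, but does not change the quantity being estimated.

We should therefore expect essentially the same odds ratio in both sets, well above one, with the larger set giving the more precise estimate.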